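A vitamin B12 uptake plasmid is meant to help *E. coli* supply a recombinant enzyme with its cofactor. It ought to be useless in a host lacking the polymerase that its promoter requires. It can help anyway, possibly because faint background transcription accumulates over many copies.

Similarly, removing one of three attachment points for an iron-sulfur cluster ought to disable an enzyme. Much activity can remain after chemical rebuilding, probably because plentiful ingredients refill the damaged site. In both cases, something disabled on paper still does considerable work.

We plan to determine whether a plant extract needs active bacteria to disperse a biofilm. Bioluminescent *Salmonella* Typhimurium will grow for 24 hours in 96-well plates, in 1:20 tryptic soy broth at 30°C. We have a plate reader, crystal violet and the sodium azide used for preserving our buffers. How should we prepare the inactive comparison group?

This comparison requires a true zero, and partial suppression can leave enough function for a sizeable response. Choosing azide by habit would be like trusting the missing polymerase or attachment point. Cells would probably keep responding, and the extract could falsely appear not to need them.

The necessary dose cannot be deduced from those cases. For these biofilms it is about 6% (w/v) for 2 hours, at least thirty times preservative levels. Weigh 0.60 g per 10 mL of final solution in a hood, as this amount can kill, and wash it out before acidic steps. Titrate across 0.5–10%, recording luminescence every 15 minutes, and maintain the lowest dose giving sustained background readings. Compare extract and vehicle with and without azide. Confirm that azide alone preserves biomass, and that any dispersal it prevents returns once it is removed.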